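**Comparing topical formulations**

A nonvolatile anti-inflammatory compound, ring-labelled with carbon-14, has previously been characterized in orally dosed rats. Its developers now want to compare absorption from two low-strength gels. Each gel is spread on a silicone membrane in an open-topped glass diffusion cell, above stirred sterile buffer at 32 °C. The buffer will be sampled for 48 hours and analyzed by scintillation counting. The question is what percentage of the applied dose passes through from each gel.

Most people would begin by adding up the label that reaches the buffer and dividing by the dose, and here that is correct. Such sums fall short when living tissue converts absorbed carbon-14 to CO₂ that escapes uncollected. A move from oral dosing in rats to dermal dosing in mice would therefore require expired-air traps, even with a nonvolatile, ring-labelled compound. These cells, however, contain a silicone membrane and sterile buffer. Nothing in them can metabolize the compound, so the ordinary procedure applies.

1. Confirm that the compound is stable in the buffer and soluble enough to remain below about a tenth of saturation throughout the run.
2. Mount the membranes in replicate cells for each gel. Check for leaks, remove bubbles beneath the membranes, and let the temperature settle.
3. Apply a weighed dose. Count weighed portions of each gel to establish its activity, and subtract whatever remains on the spreader.
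4. Withdraw a known volume at regular intervals, replacing it each time with fresh, warm, sterile buffer.
5. At 48 hours, take the last sample, drain the receptor chamber and rinse it. Wash the donor chamber and membrane surface separately, then extract the membrane.
6. Count all fractions, correcting for background and quenching.
7. Calculate the amount permeated as final receptor concentration × receptor volume + label removed in all earlier samples + receptor rinse. Divide by the applied dose and multiply by 100. Report the membrane content separately.
8. Add the washes and membrane extract to obtain total recovery, aiming for 90–110%. If there is a deficit, examine dosing, extraction and adsorption to the apparatus.

Compare the gels by their mean cumulative permeation and the spread among replicate cells. The result describes passage through this membrane and is not itself an estimate for living skin. No CO₂ collection is needed to obtain it.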